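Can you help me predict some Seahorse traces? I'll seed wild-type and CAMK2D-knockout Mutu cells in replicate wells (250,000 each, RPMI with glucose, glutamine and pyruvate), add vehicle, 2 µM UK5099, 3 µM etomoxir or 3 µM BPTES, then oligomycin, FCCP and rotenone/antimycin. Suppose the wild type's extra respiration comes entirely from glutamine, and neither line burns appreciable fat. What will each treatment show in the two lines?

The etomoxir dose is what I'd check first, because the drug can inhibit complex I and disturb CoA metabolism, mimicking fat dependence. Those effects generally need tens to hundreds of micromolar. At 3 µM it should inhibit CPT1 fairly selectively, so with little fat being burned, etomoxir traces should overlap vehicle in both lines.

With vehicle, the wild type will have higher basal oxygen consumption and probably a higher FCCP peak. BPTES will lower wild-type respiration more, largely closing the gap. The knockout will fall only to the extent that it also uses glutamine, so the two BPTES traces should roughly converge.

UK5099 will remove the pyruvate-supported component, lowering both lines by broadly similar absolute amounts, often most visibly after FCCP. The wild type should stay higher, and its percentage loss will be smaller. Switching between fuels may soften either inhibitor's effect.

In every group, oligomycin will reduce respiration to leak plus background, FCCP will raise it as far as the available fuel allows, and rotenone/antimycin will leave only non-mitochondrial consumption.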